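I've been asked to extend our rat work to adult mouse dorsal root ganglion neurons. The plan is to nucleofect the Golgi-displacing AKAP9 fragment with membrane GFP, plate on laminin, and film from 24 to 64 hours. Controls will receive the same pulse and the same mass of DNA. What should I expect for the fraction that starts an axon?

Most people would worry about nucleofection damage, but both groups get the same pulse and DNA load, so that shouldn't separate them.

What does separate them is a blocker that stays for days, while my readout requires healthy cells. Harm builds with exposure, and cells that have been lost look just like cells that have been specifically stopped. I remember that in young liver flukes, dividing cells stay scarce days after a long, heavy course of hydroxyurea ends, possibly because the supposed pause has killed them.

My lingering blocker is the fragment. In adult rat sensory neurons it serves for readouts at about 24–36 hours, but lowers viability too much for long recordings, possibly by accumulating at the Golgi. For mouse I can only suspect the same. I expect few axons, with dying neurons exaggerating AKAP9's importance.

I'll pilot survival against controls through 64 hours, and plan the movies around a BFP-marked CRISPR knockout delivered before plating. In rat, that lowers AKAP9 by 48 hours and blocks initiation through 64. To see whether mouse keeps that pace, I'll stain parallel dishes for AKAP9 and GM130 at 48 hours. Then I'll score initiation among viable, initially axonless neurons against a non-targeting guide, listing deaths separately.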